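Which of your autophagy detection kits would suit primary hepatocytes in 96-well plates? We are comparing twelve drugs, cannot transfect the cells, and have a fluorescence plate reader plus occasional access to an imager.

I am an AI assistant with no kits of my own, but I would try Enzo's CYTO-ID, which needs no transfection and works with plate readers and imagers. Dojindo's DAPGreen is an alternative.

Seed about 30,000 to 50,000 cells per well in collagen-coated, black, clear-bottom plates. Test three or four doses in triplicate, with and without 100 nM bafilomycin A1 for the last two to four hours, to distinguish induction from blocked degradation. Include vehicle and a positive control such as 250 nM Torin 1, normalise to Hoechst, and check viability.

Pilot one plate with unstained wells first, because hepatocyte autofluorescence can swamp the signal. If it does, count LC3 puncta by immunofluorescence on the imager. Lysosomotropic drugs can distort dye readings, so confirm hits by LC3-II and p62 immunoblotting.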